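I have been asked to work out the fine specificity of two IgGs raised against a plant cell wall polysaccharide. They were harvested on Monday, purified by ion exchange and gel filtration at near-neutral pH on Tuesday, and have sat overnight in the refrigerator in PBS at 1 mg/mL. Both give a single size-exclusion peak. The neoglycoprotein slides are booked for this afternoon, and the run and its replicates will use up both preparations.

Is there anything about these samples that would make me doubt a bright spot? IgG can acquire false but selective-looking glycan binding when it is frozen without a stabilizer or exposed to strong acid, as in a harsh Protein A elution. A single size-exclusion peak would not rule that out. If these were headed for the freezer, I would add 0.2 M trehalose or 1% bovine serum albumin first.

But they were purified yesterday near neutral pH and have only been refrigerated. Neither stress has occurred, and nothing will be left to store. I have no reason to add a stabilizer, repurify them or set up a freeze–thaw comparison.

I will run the array as usual. I will check the concentrations, make a dilution series in binding buffer and include a secondary-only well. After subtracting background and averaging replicate spots, I will compare related glycans to see which features each antibody needs. Concentration-dependent binding to a family of related structures will be my working specificity, which I will confirm by ELISA.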